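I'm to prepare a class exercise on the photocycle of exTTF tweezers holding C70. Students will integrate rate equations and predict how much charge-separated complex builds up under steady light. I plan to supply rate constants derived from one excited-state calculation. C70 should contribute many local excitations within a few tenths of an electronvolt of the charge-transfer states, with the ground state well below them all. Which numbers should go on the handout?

I should calculate the couplings by both two-state and multistate fragment charge difference before writing the answer key. Under weak light, the buildup is inversely proportional to the recombination rate, making that my critical input. With a buckybowl acceptor and similarly packed states, some two-state recombination rates come out thousands of times faster, even with the ground state far away. Separation is much less sensitive. C70 may behave differently, and labs don't all see the same thing, so I'll check the tweezers directly.

I need one donor-minus-acceptor charge matrix containing the ground state and all the low excitations, with both tweezer arms counted as the donor. Diagonalizing it gives neutral vectors near 0 and charge-transfer vectors near ±2. I'll rewrite the Hamiltonian using those vectors, rediagonalize each family, and collect the couplings between families. Then I'll enlarge the state set slightly and see whether they move.

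If the results match, one table will do. Otherwise, I'll supply the multistate rates as a reasonable starting assumption and have students rerun the photocycle with the other two sets.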